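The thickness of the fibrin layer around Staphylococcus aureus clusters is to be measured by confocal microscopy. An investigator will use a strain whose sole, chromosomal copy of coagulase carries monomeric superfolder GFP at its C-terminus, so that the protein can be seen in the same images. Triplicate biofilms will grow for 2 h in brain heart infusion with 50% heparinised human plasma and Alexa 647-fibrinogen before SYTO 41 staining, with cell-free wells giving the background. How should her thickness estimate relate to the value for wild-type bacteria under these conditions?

Her estimate should be about the same as the wild-type value, within the variation between biofilms.

A bulky tag could thin the fibrin layer if it disabled coagulase, but this one is well placed. Coagulase activates prothrombin through its N-terminal domains, inserting its free N-terminus into the zymogen. The GFP sits at the opposite end, beyond a long linker and the fibrinogen-binding repeats, so activation should proceed normally. Monomeric superfolder GFP also folds well after secretion and has little tendency to aggregate, while the chromosomal copy keeps expression near normal. Heparin does not appreciably inhibit the coagulase-prothrombin complex, so fibrin will form, and the Alexa 647 signal will give its thickness.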